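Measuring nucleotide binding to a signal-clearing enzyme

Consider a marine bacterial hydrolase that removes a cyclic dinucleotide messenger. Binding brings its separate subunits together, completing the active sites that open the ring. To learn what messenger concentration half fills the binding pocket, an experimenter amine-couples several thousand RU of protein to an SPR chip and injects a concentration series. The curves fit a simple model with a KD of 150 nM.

A good fit does not establish that the messenger left the surface intact. Heavy coupling allows subunits to meet, cleave it and release weakly bound products, which the software treats as dissociation. Although enclosing a ligand between subunits sounds stabilising, the measured affinity can be tens of times too weak. Tight binders suffer most, since even slow hydrolysis competes with their off-rates.

The remedy is to spread the protein out. Prepare about six surfaces, halving the coupling concentration each time while retaining a measurable signal. On each, determine KD for the messenger and for an analogue that HPLC shows the enzyme cannot cut. Graph both against the amount immobilised. With turnover, the messenger's KD descends to a plateau as the surface thins, while the analogue's stays level. Take that plateau as the intrinsic constant and confirm that the analogue agrees. For a further check, obstruct assembly by tethering through a single biotin on the stacking face opposite the pocket.

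The evidence is confined to one protein, so test each new enzyme. Dilution cannot prevent cleavage by active monomers or permanent dimers.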